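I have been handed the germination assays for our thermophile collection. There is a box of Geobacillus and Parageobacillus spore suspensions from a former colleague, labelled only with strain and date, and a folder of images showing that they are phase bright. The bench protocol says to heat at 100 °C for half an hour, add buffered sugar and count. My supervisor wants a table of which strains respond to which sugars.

Before I heat anything, I need to know how these tubes were cleaned. If ethanol was used, they have already been activated, and the bench protocol could wipe out nearly all the response I am meant to measure. Rinsing them again would not protect them.

I will sort them using the old notebooks. Ethanol-purified stocks go into the assay without boiling. Stocks that saw only water get the half hour at 100 °C, then ice. Anything untraceable I will remake, allowing four days at 55 °C, since early harvests can fail and week-old ones can lose their lactose response.

This rule rests on one laboratory's work, so for unfamiliar strains I want three independent preparations, each split into no treatment, ethanol (50%, one hour, 25 °C, four washes), heat, and ethanol followed by heat.

I will begin with 100 mM glucose and a buffer blank at 55 °C, scoring 100–150 spores for darkening at zero and four hours. No negative goes into my table until I have checked both single treatments.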